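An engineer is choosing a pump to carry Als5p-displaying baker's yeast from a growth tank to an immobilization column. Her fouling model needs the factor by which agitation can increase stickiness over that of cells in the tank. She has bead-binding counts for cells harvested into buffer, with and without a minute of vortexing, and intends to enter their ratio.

Measure the denominator again, using cells that have never been centrifuged. The reason follows from each sample's history.

Let U be binding in the tank. Als5p responds to force, so pelleting and resuspension multiply binding by a factor p, giving S = pU. Vortexing contributes a further factor v, giving V = vpU. Her ratio is V/S = v, whereas the model needs V/U = vp. Because p cancels, no amount of replication will reveal it. With p approaching two, she could be entering little more than half the true factor.

To recover it, grow the yeast in buffered medium and keep that medium throughout. Compare culture pipetted slowly into assay tubes (U), culture spun and resuspended (S), and culture additionally vortexed for one minute at 2,500 rpm (V). Use triplicates from at least two cultures, with bead contact fixed at about 170 rpm for no more than ten minutes.

Enter V/U as the inducibility. The size of p is poorly known across strains and spins, so calculate it locally as S/U.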